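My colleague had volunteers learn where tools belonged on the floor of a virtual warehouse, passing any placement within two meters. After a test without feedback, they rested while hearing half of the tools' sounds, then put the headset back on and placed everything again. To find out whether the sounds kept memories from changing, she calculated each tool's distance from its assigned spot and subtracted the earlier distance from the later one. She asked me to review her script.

The script measures changes in accuracy, but her question concerns stability. With two meters of leeway, volunteers can settle on their own slightly wrong spots, and those are presumably what the sounds bring back. Imagine a tool placed one meter north of its target and later one meter east. Her subtraction gives zero, although the placement moved about 1.4 meters. A baseline covariate would miss this too, since direction has already been discarded.

I would add drift, computed from the earlier and later floor coordinates as sqrt((x2 − x1)² + (y2 − y1)²).

She should first drop tools whose baseline error is over two standard deviations above that volunteer's mean, then match cued and uncued tools on baseline error. Before separating conditions, she should verify that most volunteers have lower mean drift than mean final error. If not, the offsets may be noise, and error is safer. If so, she can test each volunteer's uncued minus cued mean drift against zero across the group.

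Accuracy belongs beside that result. Steady placements can be wrong, and evidence that drift detects cueing better is still limited.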